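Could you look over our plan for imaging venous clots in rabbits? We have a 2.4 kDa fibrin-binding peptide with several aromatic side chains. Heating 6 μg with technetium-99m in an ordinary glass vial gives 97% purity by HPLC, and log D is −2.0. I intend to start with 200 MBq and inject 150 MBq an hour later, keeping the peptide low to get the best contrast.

Plan on that vial delivering under 35 MBq until you know otherwise. Aromatic side chains can anchor even a hydrophilic tracer to glass, and with a few micrograms, upwards of 80% may stay behind while HPLC looks excellent. This is a rough warning from limited evidence, so test your own preparation.

1. Move to silanized glass and compare 6, 15 and 30 μg at your working volume and temperature. Run an untreated vial too.

2. Assay each syringe and emptied vial. Divide the decay-corrected syringe activity by the input to obtain recovery.

3. Raise peptide and activity together. For example, 15 μg is 6.25 nmol, so 750 MBq gives 120 GBq/μmol. Inject only part of that batch.

4. Compare clot uptake across molar activities, noting the peptide given per rabbit. Modest carrier can improve uptake in tumors, but clots need their own check.

5. Repeat the best formulation at full scale, confirming that input × recovery × purity × 0.89 for decay exceeds 150 MBq.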